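The point of a resazurin assay is to count cells by the fluorescent product they make. I've been reading that anti-androgens can brighten prostate cancer cultures whose cell number is flat or falling. Each cell seems to make more product, so cell-free blanks reveal nothing. What I take from this is that cells are part of the detector, and treating them may change its gain.

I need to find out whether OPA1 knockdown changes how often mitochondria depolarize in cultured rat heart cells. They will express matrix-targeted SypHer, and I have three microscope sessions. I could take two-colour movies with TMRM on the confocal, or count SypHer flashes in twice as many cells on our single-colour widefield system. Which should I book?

The second option leaves part of the detection to the very cells I'm perturbing. Depolarizations are my equivalent of cell number, and the pH flash that each evokes is my dye conversion. Here I'd suspect reduced gain, because fibroblasts without OPA1 can keep depolarizing normally while barely flashing. Extra cells would just make me more confident of a false decrease. Labs don't all agree, and heart cells may differ, so I need to measure it.

I'll book the confocal, titrate TMRM from low nanomolar levels, and capture both colours together at least every second. I'll pick events from reversible TMRM dips alone, then look for SypHer rising within a frame, checking whether controls reach about 90%. Each cell gets a depolarization rate and, if it has any events, a fraction that flashed.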